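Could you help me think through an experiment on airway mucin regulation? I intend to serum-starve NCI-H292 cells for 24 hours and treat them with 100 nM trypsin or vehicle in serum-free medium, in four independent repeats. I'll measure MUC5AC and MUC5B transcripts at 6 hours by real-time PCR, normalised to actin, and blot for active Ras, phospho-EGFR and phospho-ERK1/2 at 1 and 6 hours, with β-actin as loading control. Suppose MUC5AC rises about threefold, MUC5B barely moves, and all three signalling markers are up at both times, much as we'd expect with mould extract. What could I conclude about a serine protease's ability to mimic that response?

Let's list what differs between our trypsin and vehicle wells. Both share the starvation and medium change, so those effects should cancel. Only the trypsin wells face hours of proteolysis without serum inhibitors, however, and injured cells can release EGFR ligands and activate ERK. Could we be measuring damage?

We have 100 nM of a roughly 24 kDa enzyme, or about 2.4 µg/ml. That is around two hundred times below the usual 0.05% passaging solution, with calcium present and no EDTA. It is in the range used to activate protease-activated receptors, and close to levels that many epithelial monolayers tolerate for days. To explain our result, injury would need to be appreciable within an hour. That seems unlikely, and a look at the monolayers at harvest would reveal any substantial rounding or detachment.

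Next, we are assuming that actin cancels, although changes in cell shape can alter its transcription. To manufacture a threefold MUC5AC rise, actin mRNA would have to fall by two thirds. That would also inflate MUC5B threefold, unless it happened to fall in step. Our flat MUC5B therefore argues against a normalisation artefact, and the abundant, long-lived actin protein should be steady over six hours.

We could conclude that trypsin is sufficient to mimic these features of the mould response in NCI-H292 cells: selective MUC5AC transcript induction, with EGFR, Ras and ERK activation at both times. Showing that this pathway causes the induction, or that the extract itself acts through a serine protease, would take the corresponding inhibitor experiments.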